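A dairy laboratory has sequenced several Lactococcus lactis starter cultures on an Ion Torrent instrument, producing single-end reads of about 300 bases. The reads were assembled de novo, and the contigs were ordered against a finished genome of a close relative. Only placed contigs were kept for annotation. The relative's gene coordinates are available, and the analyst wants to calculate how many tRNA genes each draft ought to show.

An unpaired read can resolve a repeat only if it reaches distinguishing sequence on both sides. This holds whichever instrument produced it, and the expected count follows from it.

First, a repeat longer than the reads leaves the assembler with ambiguous joins, so the contig ends. More reads of the same length leave the same ambiguity. Once coverage is adequate, depth therefore drops out of the calculation.

Second, the repeat may be left unassembled or confined to a short contig that ordering discards. Its contribution to the final sequence is then zero. Assuming that it collapses neatly to one copy of each gene overestimates recovery.

Third, bacterial tRNA genes are concentrated in rRNA operons and tandem arrays. Losing very little sequence can therefore remove many of them while genome length looks normal.

Let T be the reference total, found with the same predictor used on the drafts. Let R be the number in rRNA operons. Let A be the number of all other tRNA genes in repetitive tandem arrays about 300 bases long or longer. Then:

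Expected draft count ≈ T − R − A.

Count every gene at those loci in R and A, and count none twice. The estimate is approximate because a few survive. For E. coli K-12 assembled from unpaired 400-base reads, expect about half to remain, but that fraction depends on gene arrangement and cannot be assumed for Lactococcus.

To apply the formula, list the loci from the reference coordinates, then refine the list against the actual contig breaks. Experience with this estimate across pipelines is thin, so process several trusted assemblies identically and centre the acceptance window on their median, recording that only ordered sequence was scanned. Finally, align outliers to the reference before resequencing. Shared losses at repeat breaks fit the derivation, whereas an isolated tRNA missing from unique sequence needs another explanation.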